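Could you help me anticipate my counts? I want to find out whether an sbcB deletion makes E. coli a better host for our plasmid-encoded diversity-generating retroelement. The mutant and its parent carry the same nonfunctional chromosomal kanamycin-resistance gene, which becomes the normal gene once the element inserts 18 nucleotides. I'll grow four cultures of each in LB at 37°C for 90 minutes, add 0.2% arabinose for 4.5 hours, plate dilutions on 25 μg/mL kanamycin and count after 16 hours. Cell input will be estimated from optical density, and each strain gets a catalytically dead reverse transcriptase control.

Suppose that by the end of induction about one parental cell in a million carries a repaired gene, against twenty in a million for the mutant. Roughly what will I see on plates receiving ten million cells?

Ten million cells at the stated frequencies contain about 10 repaired parental cells or 200 repaired mutant cells. The question is whether each will form a colony while the unrepaired cells stay suppressed.

Drug depletion is one possibility. A roughly 25 mL plate holds 625 μg of kanamycin, whereas ten million cells have a dry mass of only about 3 μg. Unrepaired cells make no functional enzyme to inactivate the drug, and they cover less than 1% of the agar. Neither depletion nor crowding should matter, and 200 colonies are easily resolved.

The deletion might also alter kanamycin tolerance. However, sbcB encodes exonuclease I, which has no direct role in aminoglycoside uptake or ribosome function. Both strains acquire the same normal resistance gene, and 25 μg/mL is several times the usual inhibitory concentration for sensitive cells but well below what that gene protects against. Erasing the difference would require repaired mutants to plate at one twentieth of the parental efficiency, which is implausible. Differences in viable cells per unit of optical density are likewise more likely to be tens of percent, and any breakthrough growth would appear in the dead reverse transcriptase controls.

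Finally, cells repaired just before plating may not yet have enough resistance enzyme. Expression takes roughly tens of minutes, against 270 minutes of induction, so most repaired cells should be ready. Any loss should be modest and similar in both strains, and 16 hours is enough for the survivors to form visible colonies.

The plates should therefore show roughly 10 colonies for the parent and 200 for the mutant, about a twentyfold difference, with none or almost none for the dead reverse transcriptase controls. Sampling alone will spread individual plates over roughly 4–16 and 170–230 colonies. A further tenfold dilution would give only about 1 and 20, so the ten-million-cell plates are the ones to count.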